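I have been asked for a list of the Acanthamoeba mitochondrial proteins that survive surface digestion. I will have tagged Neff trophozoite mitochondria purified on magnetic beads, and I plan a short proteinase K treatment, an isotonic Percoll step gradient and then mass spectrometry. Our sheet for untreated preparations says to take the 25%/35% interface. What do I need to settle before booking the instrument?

My list will only be meaningful if I submit the right fraction. Although digestion removes protein, these bead-purified mitochondria band one step denser after brief proteinase K treatment, with both membranes still looking intact by electron microscopy. Following the sheet would mean analysing whatever remains at 25%/35% and throwing away the main band. I will put 50% Percoll beneath the 35% and 25% layers, find the band before pipetting anything, and plan to take about 2 mL from 35%/50% for mass spectrometry.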